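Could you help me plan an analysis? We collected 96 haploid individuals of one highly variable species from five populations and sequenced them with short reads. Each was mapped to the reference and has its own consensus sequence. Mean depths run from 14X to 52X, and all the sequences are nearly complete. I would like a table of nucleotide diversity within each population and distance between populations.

Your most important decision is which individuals to include. Shallow genomes, even nearly complete ones, look too similar to the reference and to each other. Demanding calls in all 96 can conceal this, but variable sites fail most often, so you may discard most variation and keep reference-like sequence.

1. In each genome, mask low-quality calls, heterozygous calls and positions within 5 bp of indels.
2. Compute each pair's distance as differences divided by sites called in both, counting invariant sites. Ignore gaps in other genomes.
3. Plot depth against distance to the reference and against mean distance to a fixed panel about equally related to all five populations.
4. Keep genomes above the depth where the curves level off.
5. For each chromosome arm, average distances within populations for π and between them for Dxy.
6. If a population retains fewer than two genomes, report its π relative to similarly shallow genomes from one well-sampled population, over identical regions.

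Finally, replot the retained genomes. Any remaining slope needs correction if it rivals your population differences.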